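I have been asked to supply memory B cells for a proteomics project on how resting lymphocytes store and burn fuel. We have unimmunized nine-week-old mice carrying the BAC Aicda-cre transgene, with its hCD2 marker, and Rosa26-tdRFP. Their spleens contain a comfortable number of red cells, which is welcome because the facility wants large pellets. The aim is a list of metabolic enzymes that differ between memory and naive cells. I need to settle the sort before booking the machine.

The natural first move is to collect every mature RFP⁺hCD2⁻ cell outside the germinal center. But developing B cells can make enough Cre to switch on RFP without ever staining for hCD2. In mice this young, most of my pellet could be naive. Removing CD93⁺ cells won't save me, since their descendants lose CD93 and stay red.

Labs differ on how much of this they see, so I'll check our colony first. For each mouse I need b, the red fraction of transitional T2 cells, and f, the red fraction of mature non-germinal-center cells. If labeling is stable and survival is equal, b/f approximates the share of red mature cells that development explains. Near one, color alone tells me almost nothing. A Cre-negative mouse can't show this, because the recombination is real.

Then I need separate evidence of memory:

1. I'll gate live singlets that are dump⁻CD19⁺B220⁺CD138⁻, with CD3 in the dump to remove red T cells.
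2. I'll narrow to CD93⁻CD43⁻, then CD38⁺GL7⁻, then RFP⁺hCD2⁻. That is only the parent gate.
3. From it I'll collect IgM⁻IgD⁻ cells, confirmed by IgG or IgA staining.
4. If the project needs unswitched memory, I'll exclude marginal zone cells and fill a second tube with IgM⁺ cells bearing CD73, CD80 or PD-L2. I'll record that marker-negative memory is lost.
5. I'll compare JH4 intron mutations with those of unlabeled naive and germinal center cells. I want the fraction of sequences mutated, since a few can inflate the mean. Even that shows only enrichment.

The pellets will be far smaller than the facility hopes. I'll pool spleens and leave the gate alone, because nobody can separate naive proteins from memory proteins after lysis. My fallback is to immunize, wait at least four weeks and add an antigen probe. Any change of age, driver or reporter means measuring b and f again.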